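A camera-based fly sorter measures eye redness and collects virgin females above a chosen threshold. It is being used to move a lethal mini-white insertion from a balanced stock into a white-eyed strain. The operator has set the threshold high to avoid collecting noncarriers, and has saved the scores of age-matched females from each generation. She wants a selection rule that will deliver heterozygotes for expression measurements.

Let the intended insertion A contribute pigment a, and let a possible unrecorded insertion B on the same chromosome contribute b. With recombination fraction r, an AB/++ mother produces AB and unmarked offspring at (1 − r)/2 each, and A-only and B-only offspring at r/2 each.

Pigment depends on location, so b may greatly exceed a. AB and B then score alike, and a high threshold rejects precisely the A-only flies. After n such meioses, the expected fraction of selected flies retaining A is (1 − r)^n.

If both insertions are recessive lethal, lethality cannot reveal the loss. Expression is also ambiguous, because a B line may exceed wild type, while an A heterozygote retaining three quarters of its transcript shifts only −log2(0.75) ≈ 0.4 cycles.

Selection must therefore use position. Collect every pigmented score cluster separately, breed the founders, and run PCR across A's transposon–gene junction, with internal, genomic and parental controls. Cross positives until one pigmented cluster remains, then retest.

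Nothing guarantees that B exists or is darker. If r is tiny or the shades overlap, measure copy number.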